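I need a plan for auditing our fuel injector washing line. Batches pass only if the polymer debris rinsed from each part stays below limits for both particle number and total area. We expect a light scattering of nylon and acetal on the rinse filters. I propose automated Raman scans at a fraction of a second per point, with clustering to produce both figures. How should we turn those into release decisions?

First make sure the scan cannot pass dirty parts. Such scans miss polylactide particles and much of their area, probably because brief exposures give weak spectra, and your polymers could suffer likewise. Photograph an uncrowded filter to count and size the debris, then identify each piece from about 20 seconds of signal at its centre. Findings vary between laboratories, so compare this with your scan on a few fields. Release batches on the photographic figures, and move to scanning only if the difference is too small to change a verdict.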